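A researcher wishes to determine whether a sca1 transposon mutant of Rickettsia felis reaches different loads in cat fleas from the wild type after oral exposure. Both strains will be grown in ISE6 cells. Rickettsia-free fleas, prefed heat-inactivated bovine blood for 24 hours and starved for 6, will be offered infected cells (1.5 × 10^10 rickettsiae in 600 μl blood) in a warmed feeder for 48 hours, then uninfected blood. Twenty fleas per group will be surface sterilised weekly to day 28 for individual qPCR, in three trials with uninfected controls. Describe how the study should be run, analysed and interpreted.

Your comparison depends on both groups swallowing similar live doses, so I considered whether the mutant might deteriorate faster in warm blood. It would need to lose substantially more viability before most feeding occurred. That seems unlikely, because starved cat fleas feed within hours, the bacteria are offered inside host cells, and heat inactivation removes complement activity. Late decline in the feeder would not undo those early meals.

Ingested dead bacteria could also contribute qPCR signal, but digestion and defecation during continued clean feeding should make that minor beside an established infection over four weeks.

I would run it as planned, with inocula matched for passage and quantified identically, and similar flea sex ratios. Sampling a few fleas at the end of exposure gives a useful uptake baseline. Use a single-copy rickettsial target unaffected by the insertion, and record flea mortality. Analyse prevalence by logistic regression and log loads among positive fleas separately, including strain, week and their interaction, with trial and cage accounted for.

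A consistent difference, with uninfected controls negative, shows that the mutant reaches different loads after oral exposure. Similar uptake followed by divergence points to growth or persistence within the flea. Assigning that specifically to sca1 would take complementation or an independent mutant.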